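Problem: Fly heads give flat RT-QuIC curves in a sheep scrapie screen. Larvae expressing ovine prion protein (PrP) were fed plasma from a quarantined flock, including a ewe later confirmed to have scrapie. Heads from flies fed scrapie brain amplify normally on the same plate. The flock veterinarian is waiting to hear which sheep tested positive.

Likely cause: Infected plasma can harm PrP flies without generating detectable seeds. The brain control does not validate this readout for plasma.

Action: Withhold the negative reports. Expose fresh PrP and driver-matched non-PrP larvae to test plasma and to identically handled infected and uninfected plasma. Follow adult climbing with age, and count deaths three times weekly. Flag samples that significantly accelerate climbing loss relative to uninfected plasma only in PrP flies, even if their heads never seed. Shorter survival strengthens the call. The evidence rests on few donors, so confirm flagged sheep by an independent test.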